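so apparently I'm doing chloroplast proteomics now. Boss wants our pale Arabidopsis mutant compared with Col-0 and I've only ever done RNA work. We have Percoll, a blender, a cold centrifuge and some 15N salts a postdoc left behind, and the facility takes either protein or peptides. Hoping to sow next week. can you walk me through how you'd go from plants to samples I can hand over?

I'd isolate intact chloroplasts on Percoll and hand over protein for label-free analysis. Skip the 15N, which lets you mix genotypes before isolation but needs near-complete labeling and more complicated analysis.

Sow four independent batches per genotype, plus spares for practice, aiming for 5 to 10 g of leaves each. Sow extra mutant and harvest at matched leaf number, around three to four weeks. Collect at the end of the night, because starch grains rupture chloroplasts.

Keeping everything cold, blend in two-second pulses in 0.33 M sorbitol, 50 mM HEPES-KOH pH 8, 2 mM EDTA and 1 mM magnesium chloride. Filter through Miracloth and spin at 1,000 g for five minutes. Resuspend gently, layer over a 40%/80% Percoll step in the same buffer, and spin at about 2,500 g for 15 minutes in a swinging bucket, brake off. Collect the interface and wash twice in buffer.

Pale chloroplasts may band higher, so pilot both genotypes, check the bands by phase contrast, and lower the 40% layer if needed. If mutant recovery stays poor, compare whole leaves instead.

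Snap-freeze the pellets, lyse in the facility's preferred buffer and submit about 50 µg each. Match samples by protein, since matching chlorophyll would overload the mutant. Freeze some leaf from every batch too, so you can distinguish real changes from isolation losses.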